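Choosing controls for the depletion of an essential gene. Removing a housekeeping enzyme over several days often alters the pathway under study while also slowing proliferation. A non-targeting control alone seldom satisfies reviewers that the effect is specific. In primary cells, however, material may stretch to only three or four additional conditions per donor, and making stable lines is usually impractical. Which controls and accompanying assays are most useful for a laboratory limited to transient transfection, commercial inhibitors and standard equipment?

The most useful addition is a control that slows the cells equally by an unrelated route. A second siRNA or rescue ties the effect to your gene, but neither shows that it is more than a consequence of poor growth or reduced protein synthesis.

Alongside the non-targeting control, I would use these conditions, in priority order:

1. Include a second, independent siRNA. Use the lowest effective dose, usually 5 to 20 nM, and confirm protein depletion.

2. Match the general impairment with an inhibitor. If protein synthesis falls, titrate cycloheximide, starting around 10 to 300 ng/mL. If only proliferation falls, try palbociclib at 0.1 to 1 µM. Treat for as long as the knockdown, replacing drug and medium daily, since brief exposure does not model days of depletion.

3. Attempt a rescue. Supplying the enzyme's product is easiest if cells take it up. Otherwise, transfect siRNA-resistant mRNA, which primary cells often tolerate better than plasmid. If neither works, substitute a selective inhibitor of your enzyme as independent confirmation.

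4. Deplete another essential enzyme in the same process. This distinguishes a special role for your protein from dependence on the whole process, provided both knockdowns impair that process similarly. Equal depletion does not guarantee this.

For each condition, measure live cell number, death, EdU incorporation and overall protein synthesis. For synthesis, add puromycin at 1 to 10 µg/mL for the last 10 to 30 minutes and probe your usual lysate with anti-puromycin, using cycloheximide pretreatment to validate the signal. Housekeeping bands and stress markers can look normal despite a large fall in translation. Also measure an unrelated output resembling yours, such as another induced or secreted protein.

Sample at 24 to 48 hours as well as the endpoint, because a pathway change that precedes the slowdown is particularly persuasive. If the matched inhibitor reproduces your phenotype, general impairment may be enough to explain it. If it doesn't, and both siRNAs agree, you have a good case for specificity.

To conserve material, establish doses in 96-well plates with one plentiful donor, then run the final comparisons within each of at least three donors and analyze them as paired data.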